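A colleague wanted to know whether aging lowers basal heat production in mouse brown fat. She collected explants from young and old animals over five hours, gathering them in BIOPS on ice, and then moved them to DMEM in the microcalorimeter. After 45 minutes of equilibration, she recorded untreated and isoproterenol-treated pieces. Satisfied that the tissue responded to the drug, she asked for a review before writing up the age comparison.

The drug response does not validate these baselines. Chilled brown fat can reach its normal stimulated output while its basal output stays depressed, which actually enlarges the fold response. After hours in ice-cold BIOPS, expect roughly half the basal heat, despite equilibration. The buffer is meant to preserve mitochondria, whereas resting heat probably also depends on signaling and fuel supply.

Doubling the values would not rescue the comparison, since young and old tissue may suffer differently. She should repeat the collection, placing each explant directly into high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C. It should stay at that temperature and be loaded within six hours. Young and old mice should be interleaved.

Warm holding should leave basal output close to fresh levels, though the supporting evidence is sparse. To verify it, she should run her earliest explants beside age-matched ones cut just before loading. The ratio of their blank-corrected basal heat per gram, with its confidence interval, will show how much loss remains plausible.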